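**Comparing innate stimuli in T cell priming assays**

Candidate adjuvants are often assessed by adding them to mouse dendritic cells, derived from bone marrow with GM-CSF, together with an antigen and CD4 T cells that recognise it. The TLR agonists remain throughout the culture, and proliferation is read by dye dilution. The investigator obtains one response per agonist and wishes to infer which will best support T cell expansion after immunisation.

Proliferation in this system is a net outcome. Priming is already efficient, while TLR7 and TLR9 agonists elicit enough nitric oxide (NO) and prostaglandin E2 (PGE2) to halt or kill T cells. Because PGE2 acts even when NO is removed, an NO synthase inhibitor alone can falsely suggest that an agonist is simply inactive. A sound comparison blocks the pathways separately and jointly.

**Set up.** Combine 1×10^5 dendritic cells with 5×10^5 CFSE-labelled T cells in 48-well plates. Prepare vehicle and agonist wells with and without antigen, using 25 μg/ml ovalbumin for OT-II cells.

**Cross the inhibitors.** At plating, assign every condition to four arms: solvent, 40 μM L-NMMA, 10 μM indomethacin, and their combination. Expect substantial rescue only from the combination. Keep a further uninhibited series on 0.1 μM cognate peptide to resolve strongly suppressive agonists.

**Measure.** Assay nitrite, PGE2 and IFN-γ on days three to four, and division, live numbers and CD4 death on day four. Where rescue falls short, use residual nitrite and PGE2 to guide dosing.

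**Normalise.** Express each response as a multiple of antigen alone in the matching arm, as inhibition also increases baseline proliferation.

**Interpret.** Dual blockade estimates stimulatory capacity, whereas untreated cultures reveal suppression. Both belong in the report. An agonist can excel under blockade yet be a poor adjuvant, and high NO, PGE2 and suppression without inhibitors may warn of this. The warning rests on sparse correlative evidence.

**Verify.** Inhibitor effects vary with time and precursor number, so maintain 5×10^3 T cells with 1×10^5 dendritic cells for two weeks with medium changes. Spike in congenic cells at harvest, and multiply the number added by target events over reference events. Settle the ranking in immunised mice near day eleven, because day four may show no difference.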